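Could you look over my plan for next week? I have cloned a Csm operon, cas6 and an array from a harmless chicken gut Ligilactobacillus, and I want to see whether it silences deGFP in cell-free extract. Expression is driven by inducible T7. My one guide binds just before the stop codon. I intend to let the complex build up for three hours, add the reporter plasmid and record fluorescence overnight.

Drop the three-hour wait. Building up the effector helps type I-E Cascade, but it can abolish visible repression by a perfectly good Csm complex.

Also add several guides against the early part of the message, since your late site could fail even with an active complex. Choose flanks that cannot pair with the crRNA's repeat-derived tag. Prepare nontargeting and template-strand controls too.

Assemble everything in one sitting, with 1 nM Csm plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Load two 5 µL wells from each 12 µL reaction and immediately begin a 16-hour read at 29°C.

At the endpoint, compute (targeting − blank)/(nontargeting − blank), where the blank is mix alone. Expect the template-strand control to be close to one. Apply Welch's t-test across three independent runs.

This advice comes from limited experience with related systems. You can test the wait once a guide works, giving each schedule its own nontargeting reference. If none works, try more early sites before drawing conclusions.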